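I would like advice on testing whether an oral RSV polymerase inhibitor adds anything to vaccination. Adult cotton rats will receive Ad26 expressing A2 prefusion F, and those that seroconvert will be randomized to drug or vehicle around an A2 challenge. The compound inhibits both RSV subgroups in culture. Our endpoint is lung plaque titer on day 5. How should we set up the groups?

Your vehicle group will almost certainly be plaque-negative already, leaving the drug nothing measurable to reduce. Raising A2 tenfold does not solve this and tends to worsen alveolitis.

Use a single borderline intramuscular dose of 2×10⁵ particles, since lung breakthrough becomes rare at 10⁶. After week 7 serology, randomize the responders and administer 10⁵ pfu of RSV B Wash 18537 intranasally. Without treatment, roughly half of all vaccinees should have both antibodies and culturable virus. Power the comparison for that yield, and analyze every randomized animal, including those with negative lungs.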